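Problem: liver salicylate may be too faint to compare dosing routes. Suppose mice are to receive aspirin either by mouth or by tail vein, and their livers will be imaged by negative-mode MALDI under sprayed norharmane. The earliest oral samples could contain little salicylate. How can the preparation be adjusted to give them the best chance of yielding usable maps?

Include peracetic acid in the spray at 5 mM. This strengthens salicylate signal in dosed mouse liver, and spotted standards rise about 1.5- to 3-fold. Measure it carefully, because 1 mM does little and 10 mM cancels the benefit. Testing only those levels would make the additive look useless.

Confirm against plain matrix using equal salicylate spots and repeated sprays. If the gain is missing, verify stock strength, then test 2, 3.5 and 7 mM. Use the winning recipe for both routes, staying with plain matrix if nothing beats it.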